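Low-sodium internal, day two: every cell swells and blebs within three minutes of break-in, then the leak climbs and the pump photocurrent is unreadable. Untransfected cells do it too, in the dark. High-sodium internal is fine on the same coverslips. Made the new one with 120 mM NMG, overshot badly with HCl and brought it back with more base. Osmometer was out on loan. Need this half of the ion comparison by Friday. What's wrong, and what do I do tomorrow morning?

Your new internal is almost certainly hyperosmotic. Overshooting and back-titrating added extra salt, so the cells draw in water after break-in. An extra 30 mM of NMG chloride adds roughly 55 mOsm. Discard it, particularly if the base was NaOH.

Tomorrow morning:

1. Remake it from your working recipe, replacing sodium with equimolar NMG. For 120 mM NMG, expect a little under 6 mL of 1 M HCl per 50 mL, and less with HEPES and EGTA free acids. Add half, then go slowly, finishing dropwise because the pH falls steeply below about 8.5. If you overshoot badly, restart.
2. Add any ATP before the final pH adjustment, make up to volume and filter.
3. Borrow an osmometer and measure both internals and the bath. Match the good internal, usually about 290 mOsm and 10 to 20 below the bath. Without one, total the components, including the acid, and compare recipes.
4. Patch two or three untransfected cells for ten minutes each. If they hold, go straight to transfected cells, interleaving a few high-sodium recordings.

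If they still swell, dilute an aliquot by 5 to 10% or add 20 to 30 mM sucrose to the bath for both conditions. Failing that, borrow a proven NMG or caesium internal. Correct each solution's junction potential before comparing currents, since NMG shifts it.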